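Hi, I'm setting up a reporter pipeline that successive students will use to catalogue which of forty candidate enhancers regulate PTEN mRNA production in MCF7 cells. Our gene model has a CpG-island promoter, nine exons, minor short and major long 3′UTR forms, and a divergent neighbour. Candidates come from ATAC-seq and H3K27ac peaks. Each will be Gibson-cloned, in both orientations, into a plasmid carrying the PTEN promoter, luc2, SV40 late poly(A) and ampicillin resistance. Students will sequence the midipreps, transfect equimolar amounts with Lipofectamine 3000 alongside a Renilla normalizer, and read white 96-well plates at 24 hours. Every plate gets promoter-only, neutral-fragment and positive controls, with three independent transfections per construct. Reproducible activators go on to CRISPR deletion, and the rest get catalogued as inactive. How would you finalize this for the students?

Let's follow a transcript through this plasmid and ask what could make a real regulator look silent. Promoter mismatch is a small worry because we're using PTEN's own promoter. That promoter also fires toward the divergent neighbour, but luciferase reads the PTEN direction, and deletion will test the true target. Equimolar DNA, Renilla and neutral fragments reasonably cover delivery and insert effects.

The far end of the transcript deserves more thought. Making mRNA requires cleavage and polyadenylation as well as initiation, and PTEN's short and long 3′UTRs tell us it has a choice of cleavage sites. The short form being minor suggests that the proximal site is often skipped, although stability could also contribute. Processing factors travel with the polymerase, so an enhancer could influence their recruitment and increase cleavage at a weak site while barely changing initiation. SV40 late poly(A) is already very efficient, leaving little room for that improvement. Such an enhancer could read flat while every plate control behaves perfectly.

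That matters because only activators reach CRISPR. A false positive gets corrected, whereas a false negative is handed to successive students as settled. Elements needing native chromatin or distance could be lost the same way, though no simple plasmid change would rescue those.

I would finalize it with two changes. First, let's test each candidate in a matched reporter where PTEN's proximal poly(A) region, including its flanking processing elements, replaces SV40. We compare each version with its own promoter-only and neutral controls and advance activators from either, measuring both 3′UTR forms after deletion. A stronger response with the PTEN site would suggest a processing effect. Second, let's record the remainder as “no activation detected in these reporters” instead of inactive. I'm fairly confident that SV40 alone risks hiding regulation of processing, though much less sure how many of the forty act that way.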